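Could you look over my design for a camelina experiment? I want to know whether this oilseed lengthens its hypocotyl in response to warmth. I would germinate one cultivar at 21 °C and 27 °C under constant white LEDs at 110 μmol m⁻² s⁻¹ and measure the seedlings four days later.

Add a dim treatment before judging the crop. In Columbia Arabidopsis warmed from germination, constant light this bright almost abolishes the extra elongation, mostly through the blue-light receptor CRY1, whereas dim light permits a large response. Camelina may differ, so grow it at both temperatures at 110 and at 10 μmol m⁻² s⁻¹, and compare lengths and percent gains. A flat result at 110 alone wouldn't show that it ignores warmth. Keep your present lighting if it responds strongly there, and use 10 if only the dim seedlings do.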